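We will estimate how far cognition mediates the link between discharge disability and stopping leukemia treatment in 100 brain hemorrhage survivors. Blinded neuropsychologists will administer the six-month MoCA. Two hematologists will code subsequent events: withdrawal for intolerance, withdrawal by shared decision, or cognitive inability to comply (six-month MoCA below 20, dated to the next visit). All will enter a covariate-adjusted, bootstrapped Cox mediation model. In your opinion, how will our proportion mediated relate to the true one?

Mediation analysis estimates how disability affects cognition and how cognition then affects stopping treatment. This requires stopping to be determined independently of the cognitive score. Here, one event category is defined by the mediator itself: a six-month MoCA below 20 becomes a discontinuation at the next visit. Low scores will therefore predict early events by construction, even if cognition has no effect on anyone's actual treatment.

Your proportion mediated will most likely overestimate the true one, possibly by a lot. Scores below 20 are common after brain hemorrhage, especially among more disabled survivors, so these events could make up a sizeable share of the total and will be attributed to the cognitive pathway. Blinding, covariate adjustment and bootstrapping cannot remove a link built into the outcome definition.

Redefine the event as actual, documented permanent discontinuation on its real date, coded by hematologists who cannot see the MoCA. Keep low scorers at risk for as long as they remain on treatment, and estimate mediation from that outcome.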